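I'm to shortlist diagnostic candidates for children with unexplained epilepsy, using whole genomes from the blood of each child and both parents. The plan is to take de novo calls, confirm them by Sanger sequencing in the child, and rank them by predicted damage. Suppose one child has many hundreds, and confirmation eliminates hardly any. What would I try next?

I'd have verified only presence, while novelty rests on absence from a comparison sample. If that sample has lost something, whatever was inherited looks freshly made.

Parental blood can do this when a clone with a deletion takes over. Ordinary family variants would then crowd my shortlist, and I might wrongly raise germline hypermutation with the clinicians.

So an extreme count may well mean a deletion in a parent's blood, even with every call confirmed. I'll plot the calls by position first. If they bunch in one region, I'll check both parents there for lost heterozygosity and a few residual alternate reads. If it's unclear, I'll request another tissue from the suspect parent, where the variants should be heterozygous. Those that are get reclassified as inherited, and I'll compare the count outside the region with the expectation for the parents' ages.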